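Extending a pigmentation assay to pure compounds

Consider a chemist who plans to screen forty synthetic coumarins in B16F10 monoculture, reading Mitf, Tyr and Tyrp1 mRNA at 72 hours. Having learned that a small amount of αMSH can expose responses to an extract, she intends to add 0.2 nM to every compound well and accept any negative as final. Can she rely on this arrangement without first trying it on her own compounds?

No. An extract can leave these transcripts flat alone and raise them with low αMSH, but this has not been established for pure compounds. She should first test representative coumarins at their highest non-toxic doses, with and without 0.2 nM αMSH, alongside vehicle, 0.2 nM alone and a 20 nM positive control. The high dose must raise Mitf and Tyr, and the low dose must be reduced if it acts alone. She should adopt priming where only the combination works, omit it where the compound suffices, and try keratinocyte co-culture before rejecting compounds that fail both ways.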